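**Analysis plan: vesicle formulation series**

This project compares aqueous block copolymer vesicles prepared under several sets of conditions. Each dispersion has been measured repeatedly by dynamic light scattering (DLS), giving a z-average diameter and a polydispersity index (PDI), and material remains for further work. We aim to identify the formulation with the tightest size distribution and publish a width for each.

Simply choosing the lowest PDI could select a broader formulation and wrongly label it narrow. The index reflects slight curvature in an intensity-weighted correlation decay, responds to aggregates, underweights small particles and does not identify shape. We will therefore not accept PDI below 0.1 as proof of uniformity. Nor will we publish √PDI as a width, since it can err in either direction. DLS will serve to flag plainly broad batches.

**Morphology.** Every candidate will be inspected by transmission electron microscopy (TEM) for mixed shapes and a wide size range. Small spheres can go unnoticed even in a good scattering fit.

**Acquisition.** We will record small-angle X-ray scattering (SAXS) at about 1% w/w, reaching below the first minimum at q ≈ π/R, where R is the mid-membrane radius. Several fringes indicate a tight distribution, and faded minima suggest a wide one. The minimum near 2π/T belongs to the membrane thickness, T.

**Fitting.** The vesicle model will have separate Gaussian distributions for R and T. The stabilizer's radius of gyration will be fixed at Rg = √(contour length × Kuhn length/6). Because instrumental smearing mimics breadth, we will model it or omit affected points near the beamstop. Multilamellar or aggregated samples will require another model.

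**Primary outcome.** Formulations will be ranked by σR/R, the fitted radius standard deviation over its mean. Roughly 15% will count as relatively narrow and roughly 30% as broad. These guides rest on limited, model-dependent evidence, so we will check our conclusions against the micrographs.

**Size check.** We will compare 2(R + T/2 + 2Rg) with the z-average, expecting DLS to read higher for large, broad batches. Agreement supports only the size.

**Contingency.** Without SAXS, we will size several hundred vesicles per batch, preferably by cryo-TEM to avoid drying distortion. With only DLS, we will report z-average and PDI and declare uniformity and close rankings unresolved.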